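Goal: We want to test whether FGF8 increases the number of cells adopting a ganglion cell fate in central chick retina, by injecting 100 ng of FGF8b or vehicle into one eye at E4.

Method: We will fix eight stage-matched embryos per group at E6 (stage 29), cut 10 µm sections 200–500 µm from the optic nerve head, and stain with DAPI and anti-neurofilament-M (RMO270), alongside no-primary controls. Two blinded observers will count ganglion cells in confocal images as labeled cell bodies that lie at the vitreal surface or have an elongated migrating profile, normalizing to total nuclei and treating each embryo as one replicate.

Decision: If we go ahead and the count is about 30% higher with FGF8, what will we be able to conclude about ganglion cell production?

At E6, the cells we would score with RMO270 may not all be ganglion cells. Neurofilament-M marks ganglion cells strongly, but it can also appear in other young retinal neurons. Amacrine and horizontal cells are being born in central retina around this time, and chick horizontal cells migrate toward the vitreal side before returning to their final layer. Neither an elongated profile nor a vitreal position therefore guarantees ganglion identity. If FGF8 increases those populations, slows their migration or raises neurofilament expression enough to reveal faint cells, our count could rise without any extra ganglion cells.

Our controls cannot distinguish these possibilities. The no-primary sections exclude secondary antibody background, and blinding limits observer bias, but both observers could agree on the same misidentified cells. We can be more relaxed about overall developmental age and false replication, since we match stages and count each embryo once. Sampling a fixed distance from the optic nerve head also limits variation along the central to peripheral gradient.

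We also see only the cells still present two days after injection. Some early ganglion cells normally die, so FGF8 could raise the count by keeping them alive. Changes in progenitor number could shift the percentage too, although a 30% rise from the denominator alone would require about 23% fewer nuclei, which our raw DAPI counts should reveal.

As designed, we could confidently report a higher proportion of neurofilament-positive cells with these shapes and positions, assuming the difference holds across embryos. Increased ganglion cell production would be plausible but unproven.

We should go ahead with two additions. We should co-stain with a pan-Brn3 antibody and base the main count on that ganglion cell marker, scoring migrating and vitreal cells separately. We should also stain for cleaved caspase-3, including a few embryos fixed at E5, because dying cells are cleared quickly. If Brn3-positive cells increase without a drop in death, we can be reasonably sure that FGF8 increased ganglion cell production by E6, though that may reflect earlier differentiation and need not mean a larger final population.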